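When two molecules depend on the same limited partner, supplying more of one makes the other look ineffective. Certain fungicides, for example, lodge where a mitochondrial enzyme normally binds quinone. Add quinone to run the assay, and a potent compound seems mediocre, to a degree that may differ between species.

Likewise, a yeast DNA polymerase almost stops pushing aside the strand ahead of it when enough of a mismatch-sensing protein is present. Both bind one ring-shaped clamp, and may be competing for it. Keep these in mind as we turn to your project.

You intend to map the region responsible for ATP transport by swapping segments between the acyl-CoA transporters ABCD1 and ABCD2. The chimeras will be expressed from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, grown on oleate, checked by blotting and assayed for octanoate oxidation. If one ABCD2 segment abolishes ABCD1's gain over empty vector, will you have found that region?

You would be comparing proteins amid a rival substrate that they favour unequally, and whichever favours it most will tend to look worst. Read oleoyl-CoA, made from your oleate, for the quinone, and the transporter for the clamp. It apparently displaces ATP from ABCD2, whereas ABCD1 prefers longer chains and stays active. Your swap might merely change fatty acid preference, and you would mislabel it as an ATP determinant.

Do the mapping in cells grown overnight at 28°C on 2% ethanol, leaving out fatty acids and Tween 80. β-Oxidation remains adequate, and both parent transporters show activity. Include them and empty vector in every run, and pursue a segment as necessary for ATP transport only if the loss persists on ethanol.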